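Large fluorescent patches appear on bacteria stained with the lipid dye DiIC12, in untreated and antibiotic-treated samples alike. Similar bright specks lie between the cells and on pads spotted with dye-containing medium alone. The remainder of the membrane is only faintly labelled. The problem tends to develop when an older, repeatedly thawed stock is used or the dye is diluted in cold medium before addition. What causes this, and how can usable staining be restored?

The dye is precipitating. Specks on cell-free pads show that the patches are aggregates, which leave little dissolved DiIC12 to label membranes. Cold medium and moisture absorbed by old DMSO stocks both reduce its solubility.

1. Make a fresh stock in anhydrous DMSO, dissolve it fully, and freeze single-use aliquots protected from light.
2. Add it to medium at growth temperature with rapid mixing, aiming for about 1 µg/mL dye and 1% DMSO.
3. Grow the cells with dye for a few generations, then wash three or four times in warm medium containing 1% DMSO. Keep tubes and pads warm too.

Check a dye-only pad first. If specks persist, spin the stock hard, use the supernatant and halve the dose. Small, regular membrane spots in growing rods are normal, as DiIC12 prefers fluid domains.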